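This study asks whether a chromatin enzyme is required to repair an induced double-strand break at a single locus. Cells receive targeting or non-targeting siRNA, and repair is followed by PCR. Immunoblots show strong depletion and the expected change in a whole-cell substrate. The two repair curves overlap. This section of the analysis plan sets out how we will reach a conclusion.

Interpretation will depend on depletion at the break, since a small surviving pool can supply one locus despite convincing immunoblots. Before induction and throughout repair, we will immunoprecipitate chromatin for the enzyme and its local substrate mark, amplifying beside the cut. Wherever control binding clearly exceeds background, we will divide knockdown by control occupancy, using IgG-subtracted percent input. The mark will be normalized to total histone. We will call the enzyme dispensable only if both readouts show sustained local suppression. Recruitment that is merely weaker or later leaves the requirement unresolved.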